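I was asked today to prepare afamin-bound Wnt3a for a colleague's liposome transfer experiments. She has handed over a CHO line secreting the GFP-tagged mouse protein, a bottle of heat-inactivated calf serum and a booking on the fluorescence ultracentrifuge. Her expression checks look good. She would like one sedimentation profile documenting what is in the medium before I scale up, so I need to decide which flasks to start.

Serum heated at 56 °C forms the Wnt3a–afamin complex poorly. With this bottle, then, I should expect little at 7 S and mostly big assemblies, however good the expression. Those seem to stay active and can be separated by Wnt-binding proteins, but she needs the carrier complex.

I'll get untreated serum and start flasks with it unheated, heated, and heated with purified afamin added afterward. Comparing fractional peak areas will tell me which to scale up, and whether this L-cell behavior extends to CHO. Even my best flask may be about half assemblies.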